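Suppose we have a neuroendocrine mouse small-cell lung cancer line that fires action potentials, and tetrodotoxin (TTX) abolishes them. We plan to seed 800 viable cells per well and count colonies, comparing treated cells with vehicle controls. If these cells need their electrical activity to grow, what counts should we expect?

Most people would first treat a flask for a day, wash, seed and expect fewer colonies. Consider what produces the count.

Write C = N × a × g, where N is the viable number seeded, a is the fraction surviving plating, and g is the fraction of survivors that form colonies. With equal N, the ratio of treated to vehicle counts is

R = (a_treated / a_vehicle) × (g_treated / g_vehicle).

Our question concerns g while firing is blocked. TTX is reversible, so washed cells supply g after the block has ended, and their a may differ too. Nothing forces R below 1. In such cells, pretreatment can actually push R above 1, although continuous block suppresses colonies. Rebound firing and better plating survival are both possible explanations, and R cannot separate them.

To isolate the term we want, seed untreated cells, making the first factor approximately 1. Add 1 µM TTX the next day and maintain it for 10 days, so that the second factor describes growth under block. Use this schedule, and expect R below 1, with R near 1 in a non-excitable control line.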